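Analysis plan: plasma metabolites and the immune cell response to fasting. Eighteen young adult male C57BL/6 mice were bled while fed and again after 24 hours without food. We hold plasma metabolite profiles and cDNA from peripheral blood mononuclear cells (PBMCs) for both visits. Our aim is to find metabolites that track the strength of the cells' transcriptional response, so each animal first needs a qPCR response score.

The score will use Srebf1, Insig1 and Scd1, which should decrease as falling insulin turns down the SREBP-1 pathway. We will subtract fed from fasted reference-normalized Ct and average across these genes, so positive scores mean repression. Correlations will account for baseline expression.

We will exclude the PPARα targets used in humans. In mouse PBMCs, Cpt1a and Slc25a20 show no clear rise and Plin2 falls, so scoring induction would misclassify responders. Because results vary between laboratories, we will verify the three decreases across our cohort before testing any metabolite.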